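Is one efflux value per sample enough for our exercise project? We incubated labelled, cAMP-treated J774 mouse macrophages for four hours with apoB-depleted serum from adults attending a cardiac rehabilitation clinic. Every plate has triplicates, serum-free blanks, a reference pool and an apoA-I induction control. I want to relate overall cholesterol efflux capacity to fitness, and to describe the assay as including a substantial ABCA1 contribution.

Yes, both the analysis and the description are reasonable.

That description becomes misleading when the serum comes from ordinary mice. There, ABCA1 may account for only about a tenth of the efflux from stimulated cells, so the total says little about that transporter. The concern depends on the source of the serum, and yours comes from people. ABCA1 contributes substantially with human serum, even though J774 is a mouse cell line.

Go ahead with the standard calculation. For each well, divide the counts in the medium by the combined medium and cell counts, multiply by 100, and subtract the serum-free blank. Average the triplicates and divide by the reference pool on the same plate to allow for variation between plates. Then relate these values to fitness, with each participant counted once.

Call the outcome total cholesterol efflux capacity, since other routes contribute as well. You would need unstimulated wells for every participant only if you later wanted to assign an association specifically to ABCA1.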